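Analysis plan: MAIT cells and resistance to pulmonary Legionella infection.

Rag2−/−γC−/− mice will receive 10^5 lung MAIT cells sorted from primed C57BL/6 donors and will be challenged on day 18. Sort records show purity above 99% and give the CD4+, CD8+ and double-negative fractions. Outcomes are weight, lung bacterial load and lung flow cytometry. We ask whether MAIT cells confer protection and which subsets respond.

Because residual conventional T cells expand after transfer, the primary comparison will use grafted and ungrafted hosts given anti-CD4 plus anti-CD8 (0.1 mg each, intraperitoneally, days 2 and 5 only).

We will analyse all three MAIT subsets and will not interpret protection as specific to double-negative cells. Despite targeting MAIT coreceptors, this schedule removes contaminants while largely preserving the expanded graft's frequency and composition.

Evidence for preservation is descriptive, so a pilot will compare counts and subsets with untreated recipients, check subsets against the input, and confirm loss of tetramer-negative T cells.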